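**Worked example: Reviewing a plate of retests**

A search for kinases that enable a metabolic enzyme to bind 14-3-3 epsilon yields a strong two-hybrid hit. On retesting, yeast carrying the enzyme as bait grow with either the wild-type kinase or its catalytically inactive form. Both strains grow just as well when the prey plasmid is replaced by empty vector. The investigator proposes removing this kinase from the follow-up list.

Hits that survive loss of catalysis are customarily discarded, a practice that can sacrifice kinases that both link the partners and phosphorylate the bait. Where growth depends on the prey, linking can obscure the catalytic contribution, so active and inactive forms must be compared in mammalian phosphorylation and binding assays.

These strains, however, grow without any prey. The signal therefore cannot be attributed to a bridge between the partners, and it gives no evidence of their interaction. The investigator should discard the hit as proposed and record it as prey-independent reporter activation.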